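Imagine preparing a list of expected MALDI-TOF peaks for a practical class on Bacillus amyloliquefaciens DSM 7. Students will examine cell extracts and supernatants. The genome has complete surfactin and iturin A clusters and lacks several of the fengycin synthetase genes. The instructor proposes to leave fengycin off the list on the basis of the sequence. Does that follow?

Work backwards from a lipopeptide peak. For it to appear, enough compound must be present in the fraction measured. For the compound to exist, its synthetases must have been made and activated. For them to be made, their genes must be present.

Genes are thus necessary but insufficient. A prediction that a peak will appear can fail at any later step, as in B. subtilis 168, where defective Sfp leaves the surfactin synthetases inactive. Hence a strain that carries a cluster needs chemical evidence of its own, and a blank needs a confirmed producer alongside and a look in the appropriate fraction.

The instructor's inference runs the other way. DSM 7 lacks genes required to assemble fengycin, so the chain fails at its start, and no change of medium, sampling time or fraction can restore it. The strain's known chemistry agrees: it makes surfactin and iturin A and shows no fengycin. There is no need to grow a fengycin producer to justify the omission. The instructor should list surfactin and iturin A and leave fengycin off.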